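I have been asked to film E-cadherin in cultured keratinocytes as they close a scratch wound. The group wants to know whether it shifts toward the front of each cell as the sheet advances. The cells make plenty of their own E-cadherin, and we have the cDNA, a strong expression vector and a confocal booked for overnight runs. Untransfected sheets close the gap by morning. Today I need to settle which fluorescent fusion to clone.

Extra full-length cadherin could glue the cells in place, so my first thought is to trim the ectodomain. But a nonadhesive cadherin with an intact tail is built like a dominant negative. It probably takes catenins from the native protein, and I could end up filming healthy-looking cells that cannot move. The tail has to go too.

I will keep the signal peptide, prodomain and EC1, delete EC2–EC4, and keep EC5, the transmembrane segment and the few charged residues after it. Then mCherry replaces the remaining tail. This protein should find its place by pairing sideways with native E-cadherin.

The design rests on limited work in zebrafish neurons, so I must test it here. Do my brightest cells match unlabeled neighbors in speed, direction and contacts? The tail-bearing dominant negative will be my control for disruption. I also need colocalization and co-immunoprecipitation with GFP-tagged full-length E-cadherin, plus a membrane stain to exclude vesicles. If it passes, I will express front, middle and rear fluorescence as fractions of each cell's total, scoring pauses and advances separately.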